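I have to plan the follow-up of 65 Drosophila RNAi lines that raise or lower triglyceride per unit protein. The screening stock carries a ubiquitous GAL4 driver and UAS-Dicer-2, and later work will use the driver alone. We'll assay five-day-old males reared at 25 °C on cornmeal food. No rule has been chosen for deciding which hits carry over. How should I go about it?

The discovery stock contains a booster that the working stock lacks, and the quantity measured is free to rise or fall. Removing a booster can do more than turn everything down. Some sites may drop out of the response altogether, and a partial loss may have different consequences from a near-complete one.

Extra Dicer-2 strengthens hairpin RNAi, notably in neurons. A gene could conceivably affect fat one way through the brain and the other way through the fat body. A rule demanding the same direction at smaller size would reject that gene, however strong its effect with the driver alone.

In worms, an RNAi-enhanced strain is not just a more responsive wild type: many hits weaken on transfer, but a few can reverse, sometimes strongly. That evidence is narrow and the mechanism untested, so in flies it is only a suspicion. To settle it, I'll cross every line to both stocks in parallel, express each result as a log2 ratio to its own background's control, and test in both directions. Lines with confidence intervals on opposite sides of zero will form their own class and be repeated from fresh crosses.

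For any that hold, I'll weaken knockdown in the Dicer-2 stock, using cooler rearing with temperature-matched controls and checking transcript levels. If depth matters, the driver-alone direction should appear. Otherwise I'll compare neuronal and fat-body drivers.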